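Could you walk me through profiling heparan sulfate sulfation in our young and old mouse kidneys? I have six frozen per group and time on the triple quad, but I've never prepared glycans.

I'd digest the heparan sulfate to disaccharides, label them with AMAC and quantify by LC-MS/MS. Practice on spare kidney first, then process all twelve together in random order with a blank and a commercial heparan sulfate control.

Homogenize 20 to 50 mg from the same anatomical region, defat with acetone, and digest overnight with about 1 mg/mL Pronase at 37 to 50 °C. Heat-inactivate, treat with Benzonase and clarify. Load onto about 0.2 mL DEAE resin, wash with buffered 0.2 M NaCl and elute with 2 M. Desalt thoroughly on a 3 kDa filter, because salt hampers digestion and labeling.

Digest overnight at 37 °C with about 10 mIU each of heparinases I, II and III in 50 mM ammonium acetate and 2 mM calcium acetate, pH 7. Check the units, as suppliers' definitions differ enormously. Add isotope-labeled internal standards if available, and dry.

Add 10 µL of 0.1 M AMAC in 85:15 DMSO and acetic acid for 15 minutes, then 10 µL of fresh 1 M sodium cyanoborohydride, working in a hood. Incubate for an hour at 45 °C in the dark.

Run negative-mode MRM on C18 with an ammonium acetate and methanol gradient, calibrating all eight common disaccharides separately because their responses differ. Report total per milligram and mole percentages. This method misses most 3-O-sulfation, which needs dedicated standards.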